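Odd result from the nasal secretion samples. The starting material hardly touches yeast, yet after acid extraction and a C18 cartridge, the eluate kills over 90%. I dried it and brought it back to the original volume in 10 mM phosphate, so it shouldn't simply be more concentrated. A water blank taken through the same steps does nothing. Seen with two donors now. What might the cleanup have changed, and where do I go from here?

Most likely you removed the salt. Nasal fluid contains enough sodium and divalent cations to suppress many antifungal peptides. Extraction may also have freed peptides from mucins or DNA.

Add salt back to the eluate, matching the original conductivity or using about 130 mM NaCl, and separately try 1 mM calcium or magnesium. Also dialyse raw secretion into 10 mM phosphate through a 1 kDa membrane. Match the pH and include buffer controls.

If salt blocks killing and dialysis reveals it, you have your explanation. Otherwise, add back neutralised, desalted flow-through or extraction pellet to look for a binding inhibitor. Compare twofold dilutions, since 90% killing can hide partial effects.

Then check that protease destroys the activity, and fractionate by reversed-phase HPLC for mass spectrometry.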